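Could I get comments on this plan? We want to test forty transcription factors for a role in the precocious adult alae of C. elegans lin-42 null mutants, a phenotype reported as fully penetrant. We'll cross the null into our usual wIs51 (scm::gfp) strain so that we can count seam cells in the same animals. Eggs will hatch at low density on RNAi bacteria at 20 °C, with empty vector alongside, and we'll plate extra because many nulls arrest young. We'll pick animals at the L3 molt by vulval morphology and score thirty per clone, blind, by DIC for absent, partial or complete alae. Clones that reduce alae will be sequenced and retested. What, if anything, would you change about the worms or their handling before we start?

The screen looks for loss of precocious alae, so anything else that reduces alae will either imitate a hit or shrink the room to detect one. Full penetrance is the reported figure for the null, but these animals will carry an added transgene and eat RNAi bacteria.

Starvation and passage through dauer can suppress heterochronic defects, which would worry me with crowded plates or prolonged larval arrest. Hatching eggs directly onto food at low density and 20 °C already deals with that. Early arrest means scoring survivors, but the empty vector animals pass through the same filter, and plating extra should preserve the numbers.

Staging could mislead, since lin-42 animals develop slowly and asynchronously, and one picked too young might not have made alae yet. Vulval morphology is a better guide than elapsed time, though, and the molt itself is visible under DIC. Thirty animals scored blind should reveal strong suppression, with retesting to remove chance hits.

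The cross gives me more pause. wIs51 is an integrated multicopy array active in the very cells that make alae, and it brings linked background from the laboratory stock. It could modify the phenotype, although nothing here shows that it does. The empty vector control shares both genotype and diet, so neither should create false hits on its own. The real cost would be discovering a weak baseline after scoring forty clones. That justifies an early look, but hardly giving up the seam counts, which help distinguish restored timing from missing seam cells.

I would keep the worms and handling as planned, with one check before the screen. Score about thirty of the finished marked nulls beside the original unmarked nulls, both on empty vector under the exact screening conditions, and start once the marked strain shows essentially full penetrance. I am fairly confident in the design, and more certain of the handling than of the untested strain background.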